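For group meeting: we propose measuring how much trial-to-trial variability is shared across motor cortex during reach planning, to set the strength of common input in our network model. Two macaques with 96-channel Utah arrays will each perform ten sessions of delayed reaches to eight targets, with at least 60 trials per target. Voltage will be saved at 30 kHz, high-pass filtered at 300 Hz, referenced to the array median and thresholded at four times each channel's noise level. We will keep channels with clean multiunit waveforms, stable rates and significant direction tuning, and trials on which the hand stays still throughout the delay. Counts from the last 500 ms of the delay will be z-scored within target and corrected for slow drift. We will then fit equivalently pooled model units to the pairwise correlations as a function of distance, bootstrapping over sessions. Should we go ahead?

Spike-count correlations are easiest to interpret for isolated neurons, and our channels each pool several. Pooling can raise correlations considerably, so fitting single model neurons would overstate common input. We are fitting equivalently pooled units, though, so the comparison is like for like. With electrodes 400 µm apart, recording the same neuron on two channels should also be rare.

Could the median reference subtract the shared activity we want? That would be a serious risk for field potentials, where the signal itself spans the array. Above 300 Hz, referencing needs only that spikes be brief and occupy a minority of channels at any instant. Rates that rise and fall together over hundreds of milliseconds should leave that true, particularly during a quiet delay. The median should spare our signal, then, but what does it leave behind that could imitate it? It subtracts one value from every channel, so background that differs across the array survives in part. That residue could carry neighbouring channels over threshold together, and our model would read the shared counts as common input. Good waveforms and tuning would not exclude a minority of such events, and a decline with distance could be electrical as well as neural.

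Timing offers a test, since slowly covarying rates should add few submillisecond coincidences. At 30 spikes/s, only about 3% of crossings should fall within ±0.5 ms of one on a given partner.

We should collect the data and check that fraction across pairs before fitting. If it is widely above chance, we will estimate channel covariance with spikes excluded, spatially whiten the continuous voltage and threshold again. The correlations will go into the model only when coincidences are near chance and most channels have kept their firing rates.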